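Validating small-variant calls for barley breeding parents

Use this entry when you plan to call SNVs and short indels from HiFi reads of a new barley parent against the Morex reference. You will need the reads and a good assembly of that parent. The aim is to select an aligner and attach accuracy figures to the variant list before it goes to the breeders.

1. Align the assembly to Morex with dipcall, using asm5, or asm20 for a highly divergent parent. Retain one-to-one regions and validate the variants against read k-mers with Merfin. This supplies the truth set and scoring mask.
2. Simulate HiFi reads from the assembly at roughly 10-fold and 30-fold, using PBSim3 with 12 kb mean templates and ten passes, then ccs. In plants that differ substantially from their reference, reads without a one-to-one counterpart can enter trusted regions and generate false calls, and added depth can make this worse. Simulation lets you check barley because it records each read's source.
3. Create a filtered copy, keeping reads with over half their bases drawn from one-to-one regions of the assembly. This is the essential step. Select by source position, because selecting by mapped position would keep the intruding reads, as a mask does.
4. Map both copies to the whole genome, so that reads have all their usual destinations. Use minimap2 with pbmm2 parameters as the default, and run Winnowmap2 alongside. The latter's repeat awareness is no reason to prefer it, as it ties in diploid humans and can score lower in plants against minimap2-derived truth.
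5. Call with GATK HaplotypeCaller at ploidy 2. Remove weak calls with quality by depth below 2, or below 5 for single-base indels.
6. Score one chromosome with RTG vcfeval, separating SNVs from indels. Record precision P, recall R and F1 = 2PR/(P+R). Judge the filter by precision, because its recall is expected to fall short of usual diploid values.
7. Compare the copies. Restored precision points to mismapping, so try a tighter mask or closer reference and rescore, since neither is a tested cure. Precision that stays poor sends you to the truth set, dosage errors and indel artifacts.
8. If the aligners still differ after filtering, review settings and truth-set bias before choosing. Otherwise, keep minimap2, and give the breeders its unfiltered scores.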